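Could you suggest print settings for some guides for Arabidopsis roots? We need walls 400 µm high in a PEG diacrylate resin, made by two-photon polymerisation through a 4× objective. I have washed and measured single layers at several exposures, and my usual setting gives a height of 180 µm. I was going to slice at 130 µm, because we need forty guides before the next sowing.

Hold off on 130 µm until you have washed some full-height stacks. With such optics, a lone layer can suggest a spacing roughly five times too wide. Its margins may be too lightly crosslinked to hold a neighbour, leaving walls stunted, warped or absent after development. The factor is not established for your resin, so use this plan to find it.

1. Print 100 × 100 × 400 µm blocks with slices from 10 to 130 µm apart, in 10 µm increments. Repeat at a few powers and speeds that your single layers tolerated, keeping your production hatch and glass treatment.
2. Wash them exactly as you will the guides, and image them from the side.
3. Divide each height by 400 µm. Keep the coarsest slicing that consistently gives undistorted blocks with a ratio close to one.
4. Where blocks collapse, slice more finely. Turning up the laser can add height without adding integrity, and slowing down is unlikely to help. Intact but oversized blocks suggest overcuring.
5. Recover time for your forty guides by scanning faster at that spacing, and inspect the first guide before and after washing.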